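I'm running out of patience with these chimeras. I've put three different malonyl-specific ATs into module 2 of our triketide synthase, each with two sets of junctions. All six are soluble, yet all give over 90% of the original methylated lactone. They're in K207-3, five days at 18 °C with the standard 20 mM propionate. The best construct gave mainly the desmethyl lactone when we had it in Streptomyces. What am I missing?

Your host is probably feeding the chimeras the wrong extender. K207-3 is engineered to convert propionate into methylmalonyl-CoA, and with 20 mM propionate that can become a dominant acyl-CoA, while malonyl-CoA stays low and is consumed by fatty acid synthesis. A malonyl AT's preference is only relative, and the rest of module 2 is already suited to the methylated intermediate. Your Streptomyces result suggests the swap works, so I'd stop making junctions and judge all six only once they have enough malonyl-CoA.

Take the best construct and try these in order:

1. Raise malonyl-CoA. Coexpress the Rhizobium trifolii malonyl-CoA synthetase MatB and transporter MatC, since malonate alone does little. At induction, add 20 mM neutralised sodium malonate with your usual propionate, which any methylmalonyl-specific module still needs. Compare with and without MatBC, each with and without malonate, checking that desmethyl titre rises as well as its share. This can reverse the ratio, though domains differ and titres may stay modest. Acetyl-CoA carboxylase overexpression is an alternative, though it often hurts growth.

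2. If needed, titrate propionate at 0, 1, 2, 5 and 20 mM, with the parent synthase alongside. Measure absolute amounts of both lactones on days one, two and five.

3. Supply the starter separately if needed. If your synthase starts with propionyl-CoA, cutting propionate will also cut titre and may give acetate-started lactones, so look for those masses too. One can be isomeric with your target, so check retention against the Streptomyces product. If module 2 accepts it, feeding the appropriate diketide SNAC thioester at about 1 mM without propionate gets around this.

4. Move to BAP1 only if no other module needs methylmalonyl-CoA, or you're feeding the diketide. It retains Sfp and propionate activation but lacks the added propionyl-CoA carboxylase.

If the ratio barely moves, confirm by LC-MS that malonyl-CoA rose, and sequence the whole plasmid from the producing culture to check for parent contamination. If those check out, or both products disappear, assay purified protein with starter, NADPH and each extender separately, then mixed. That will show whether the chimera is simply slow with malonyl-CoA, which is when further engineering becomes worthwhile.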